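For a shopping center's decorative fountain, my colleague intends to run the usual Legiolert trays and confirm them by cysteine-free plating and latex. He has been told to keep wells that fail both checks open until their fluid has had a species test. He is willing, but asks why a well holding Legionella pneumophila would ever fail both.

The cause is unsettled. It could be an atypical strain, or latex-nonreactive L. pneumophila alongside a lookalike that needs no cysteine. The effect itself is established in Legiolert-enriched Southern Nevada groundwater, where some wells containing the species fail Oxoid latex and grow weakly without cysteine. That growth persists on subculture and is not cysteine carryover. He should assume fountain water can behave likewise.

Testing well fluid works under either explanation. He should record these positives as presumptive, run mip qPCR or MALDI-MS directly on the fluid, and try additional positive wells before rejecting a sample.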